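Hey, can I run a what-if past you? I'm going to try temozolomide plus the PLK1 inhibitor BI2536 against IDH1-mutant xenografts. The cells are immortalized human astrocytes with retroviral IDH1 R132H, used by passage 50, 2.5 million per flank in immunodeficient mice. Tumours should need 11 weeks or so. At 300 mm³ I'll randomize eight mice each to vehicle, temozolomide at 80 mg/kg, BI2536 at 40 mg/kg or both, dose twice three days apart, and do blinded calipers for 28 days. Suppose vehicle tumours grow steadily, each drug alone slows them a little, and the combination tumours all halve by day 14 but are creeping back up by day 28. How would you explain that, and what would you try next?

Most likely the combination killed many cells, and the survivors regrew once treatment stopped. I'd try repeated cycles next.

Temozolomide damages DNA, and PLK1 helps cells resume division after damage and complete mitosis, so blocking it plausibly turns slowing into shrinkage. But you only dose twice, and both drugs would be long gone by day 14. Regrowth therefore doesn't require resistance.

I'd repeat the four arms and add a combination arm that gets another cycle around day 14, watching weight and blood counts. I'd also re-treat some regrowing tumours. If they shrink again, the schedule was the limit. If they don't, check for MGMT upregulation or mismatch repair loss.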